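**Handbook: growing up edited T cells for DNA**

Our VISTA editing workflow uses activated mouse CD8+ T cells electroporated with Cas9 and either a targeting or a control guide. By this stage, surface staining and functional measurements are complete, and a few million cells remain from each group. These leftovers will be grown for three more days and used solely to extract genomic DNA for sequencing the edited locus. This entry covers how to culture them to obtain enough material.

Use ordinary expansion conditions. Dense plating matters when a later measurement needs surface VISTA: activated mouse CD8+ cells can gain the protein and keep it for at least 72 hours when crowded, but lose it within 24 hours of seeding below around 3 × 10⁶/mL. That can pass for an effect of activation. The figure has limited support, so verify it by staining in such experiments. Here the only remaining readout is DNA sequence, which does not depend on surface protein.

1. Count live cells and seed at 0.5–1 × 10⁶/mL in complete medium with IL-2, because this range favors growth. Three million cells need 3–6 mL.
2. Check daily and split back into that range, so that nutrients do not run out.
3. Harvest edited and control cultures on the same day, so that their histories are comparable.
4. Wash, pellet and extract DNA as usual. No further VISTA stain is needed, since its result would not change how the sequence is read.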